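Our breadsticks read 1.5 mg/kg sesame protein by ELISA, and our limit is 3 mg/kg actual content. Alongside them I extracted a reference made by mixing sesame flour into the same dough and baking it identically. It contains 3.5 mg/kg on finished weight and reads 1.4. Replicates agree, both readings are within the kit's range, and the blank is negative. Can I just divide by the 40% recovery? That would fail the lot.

Yes. A single factor misleads when it comes from a reference much more concentrated than the sample, because recovery from baked food can fall steeply at trace levels. Your reference contains 3.5 mg/kg and reads almost the same as your sample, so its recovery already applies at the level you are judging. The content is 1.5/0.40, or about 3.8 mg/kg. Report that with your measurement uncertainty, and do not release the lot. You don't need a further series of references to make this decision.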